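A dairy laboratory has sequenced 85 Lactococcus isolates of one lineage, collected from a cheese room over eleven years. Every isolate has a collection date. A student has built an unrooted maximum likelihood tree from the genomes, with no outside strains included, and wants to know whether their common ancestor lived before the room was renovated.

**Which decision matters most?**

Estimate the root and dates together, using BactDating, treedater or LSD with root search on.

**Why not root by root-to-tip regression, as TreeTime or rtt before node.dating does?**

Regression ignores shared ancestry and can misplace the root, forcing branch durations that contradict their substitution counts.

**How much does this matter?**

Even under a strict clock, expect roughly 20-40% of regression-rooted fits to fail diagnostics, against a few percent with joint estimation. These figures may shift with conditions and do not measure date error, so check your own fit.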